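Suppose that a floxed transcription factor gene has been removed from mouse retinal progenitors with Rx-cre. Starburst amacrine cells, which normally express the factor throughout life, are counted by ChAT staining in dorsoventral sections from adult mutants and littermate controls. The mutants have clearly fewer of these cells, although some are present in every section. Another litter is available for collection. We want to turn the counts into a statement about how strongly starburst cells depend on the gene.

Begin with a field that would normally hold N cells. Let f be the fraction descended from recombined progenitors, and L the probability that a cell lacking the gene is lost. If the effect is cell-autonomous, the mutant field contains N(1 − f) cells that escaped deletion and Nf(1 − L) that tolerated it. Adding these gives:

Mutant count = N(1 − fL)

Observed fractional loss = 1 − (mutant count / N) = fL

The count therefore measures L only where f approaches 1. If f is one half, an indispensable gene yields only a halving.

With Rx-cre, f can approach 1 nasally while remaining lower elsewhere. A dorsoventral cut through the optic nerve head misses precisely the tissue we need. The procedure follows from this.

1. Preserve position. Mark each eye before removal and record whether it is left or right.
2. Find where f is highest. Stain oriented wholemounts for the target protein, adding a Cre reporter if available, and define regions without reference to cell loss. The nasal bias rests on qualitative evidence from one colony, so your own map takes precedence.
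3. Measure L there. Cut nasotemporally, through or near the nerve head, and compare fully deleted nasal fields with control nasal fields of equal eccentricity. Report temporal fields separately.
4. Obtain totals from the other eye as a wholemount. Count one central and one peripheral field of about 0.045 mm² per quadrant, and multiply mean density by retinal area. Keep the quadrant values, since the total still includes mosaic tissue.
5. Confirm the loss with an independent starburst marker.
6. Separate the two kinds of survivor by co-staining for ChAT and the target. Positive cells belong to the escaped term, while negative cells show that L is below 1.

Indirect losses of other cell types need not obey this equation, so assess those in every quadrant.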